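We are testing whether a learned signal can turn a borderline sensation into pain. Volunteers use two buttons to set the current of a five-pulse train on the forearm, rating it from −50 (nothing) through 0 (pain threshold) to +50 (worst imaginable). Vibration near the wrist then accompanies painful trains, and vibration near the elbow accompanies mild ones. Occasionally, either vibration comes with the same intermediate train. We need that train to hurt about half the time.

Start with how a test rating arises:

Test rating = calibration target − effect of fewer pulses + context shift + cue effect + noise.

The shift appears when a chosen, expected stimulus becomes an imposed one among painful trials. Lost control, unpredictability and sensitization are plausible causes that have not been separated.

Half the trials hurt when the median rating is zero. Reusing the threshold setting therefore assumes no shift. Yet the shift can exceed a below-threshold target and two removed pulses combined. Because ratings cluster near zero, a few leftover points can make roughly three quarters of trials painful.

So lower both terms you control. Calibrate with a neutral vibration to −5 or below, using 0.5 ms pulses 5 ms apart. Deliver one pulse for mild trials, seven for painful trials and at most three for tests. Pilot the unpredictable, computer-delivered sequence. If well over half the tests hurt, try two pulses or −10. Both are untested, so pilot again, checking that seven pulses still hurt.

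Recalibrate between blocks, but expect the shift to return each time. Currents and ratings rising together suggest overcorrection. Measure learning as each person's difference between cues.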